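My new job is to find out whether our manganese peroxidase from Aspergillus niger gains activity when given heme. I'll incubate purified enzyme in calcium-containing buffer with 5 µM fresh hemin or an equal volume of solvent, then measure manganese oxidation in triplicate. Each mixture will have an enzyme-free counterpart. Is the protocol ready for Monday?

Hemin has some peroxidase activity itself, but the enzyme-free tubes will let me subtract it. What makes me hesitate is the with-or-without design. Whenever an active ingredient comes packaged in a mass of other material, the packaging may be responsible for the response.

Cultures fed hemoglobin have that problem. Heme-free soy protein or skim milk at 5–7.5 g/L can give the same rise in titre, possibly by diverting proteases, while albumin gives so little that heme wrongly looks essential. The evidence is mixed across labs, and I'd check it before interpreting such a culture.

For that to operate, though, the supplement must bring protein along. Mine is a few micromolar of free heme, and its only vehicle, the solvent, is in both tubes. Soy or milk would have nothing to control for. I'll go ahead on Monday and compare the blank-corrected rates directly.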